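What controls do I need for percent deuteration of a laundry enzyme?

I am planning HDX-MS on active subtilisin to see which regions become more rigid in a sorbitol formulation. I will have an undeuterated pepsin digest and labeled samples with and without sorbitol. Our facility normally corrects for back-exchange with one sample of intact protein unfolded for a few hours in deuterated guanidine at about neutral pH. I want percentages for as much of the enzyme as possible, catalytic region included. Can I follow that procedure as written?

Subtilisin is an active protease, and the procedure gives it hours in denaturant at a pH where it can work. A peptide that disappears during that incubation will have no fully deuterated mass, however good it looks in your labeled samples.

Such a loss occurs with human prolyl oligopeptidase in near-neutral 6 M guanidine. The affected peptides contain the residues it cuts after, so it may be digesting itself, though aggregation and altered pepsin digestion remain possible. The observation was reported only in passing, and it isn't established for subtilisin, so test your own enzyme.

1. Set up one tube with an active-site inhibitor suitable for subtilisin and another with just the inhibitor's solvent. Try putting the inhibitor in before the guanidine. There is no established dose for these conditions or promise of full rescue, so evaluate it by the peptides recovered.
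2. Deuterate both at your samples' deuterium fraction, with reductant. Conditions workable for prolyl oligopeptidase are 6 M deuterated guanidine at pD 7.4 for 3 hours at 25 °C.
3. Give both your samples' quench, digestion and chromatography. One example of a quench is pD 2.5, with 2 M guanidine and 20 mM DTT after mixing.
4. Line up both peptide lists against the undeuterated digest. Note whether missing peptides contain favored cleavage residues, although subtilisin's broad specificity makes that clue less telling.

Look specifically for the catalytic serine peptide. In prolyl oligopeptidase labeled with a covalent inhibitor bound, it goes undetected, perhaps because the inhibitor stays on. Your inhibited control could have the same blind spot.

Should the plain tube lose nothing, use it as your facility normally would. Should the inhibitor restore peptides, use its masses for those, taking the catalytic peptide from the plain tube if it survives. Where both fail, look into inhibition and preparation, and compare your formulations on uncorrected uptake.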